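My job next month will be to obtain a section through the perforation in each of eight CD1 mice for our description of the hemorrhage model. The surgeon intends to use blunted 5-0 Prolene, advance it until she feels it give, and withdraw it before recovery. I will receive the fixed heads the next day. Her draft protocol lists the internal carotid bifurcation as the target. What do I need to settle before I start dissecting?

I need to separate where she aims from where the filament actually leaves. She won't see the exit, and what she feels can't locate it. In freshly euthanized young adult CD1 females, half or more of punctures can be in the proximal intracranial internal carotid, before the bifurcation. That injury happens in living mice as well, but I can't assume the same proportion. The proximal anterior cerebral artery is another possible exit.

A bend in the carotid might explain the early punctures, but that is unproven, so the gentler bend in CD1 than in C57Bl/6J gives me no reason to trim closely.

My first attempt will be to free the artery right from the carotid canal, keeping a middle cerebral stump and the proximal anterior cerebral artery attached. I'll mark the canal end and start sectioning there. I don't know how reliably the tear will survive dissection, so if I find no complete breach, I'll inspect the stump in the bone or try decalcifying bone and artery together.

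I'll keep the whole segment and the skull base from all eight mice.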